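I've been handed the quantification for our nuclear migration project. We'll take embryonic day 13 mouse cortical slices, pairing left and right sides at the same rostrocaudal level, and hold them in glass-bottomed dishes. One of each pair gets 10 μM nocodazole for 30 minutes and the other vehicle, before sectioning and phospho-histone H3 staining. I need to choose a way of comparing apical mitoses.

Anyone would ask about regional differences in proliferation, but pairing at the same level deals with those. What bothers me is that I'll have to adjust for tissue amount using some property of the treated tissue. Such an adjustment works only if the property keeps a fixed relation to what it represents. RNA sequencing shows the cost of assuming so: dividing by total reads leaves spurious trends in genes that don't scale with that total.

I'd instinctively use apical length to represent the number of progenitors. But when microtubules go, these cells can become squat and their endfeet broaden. Each micrometre then represents fewer cells, density falls, and I'd report stalled nuclei on the strength of a shape change.

The size to bear in mind is a 1.2–1.3-fold lengthening as the wall thins, worth about 20% of the density. Other groups don't uniformly see it, so I need our own figure. I'll image every slice just before dosing and just before fixation, tracing the apical arc between the same landmarks along the sectioning direction. The treated after/before ratio divided by the vehicle ratio gives s. For treated slices I'll calculate s × 100 × count / traced length in μm, and compare that with control density, propagating the error in s.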